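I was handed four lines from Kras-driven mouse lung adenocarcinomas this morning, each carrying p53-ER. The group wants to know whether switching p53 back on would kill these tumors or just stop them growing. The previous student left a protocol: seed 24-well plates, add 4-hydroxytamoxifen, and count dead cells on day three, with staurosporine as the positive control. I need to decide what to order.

I need Matrigel. Lines like these can merely arrest on plastic, yet both arrest and undergo apoptosis in gel, as tumors do. The inherited protocol could hand me a misleading "arrest only". Staurosporine won't warn me, because it doesn't test p53-driven death.

I'll embed cells for the main experiment, allow two days for colonies, and treat for three. If dead fraction and cleaved caspase-3 both exceed vehicle in intact gels, I'll call it apoptosis. Other labs' results are mixed, so I'll check the format effect with matched monolayers.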